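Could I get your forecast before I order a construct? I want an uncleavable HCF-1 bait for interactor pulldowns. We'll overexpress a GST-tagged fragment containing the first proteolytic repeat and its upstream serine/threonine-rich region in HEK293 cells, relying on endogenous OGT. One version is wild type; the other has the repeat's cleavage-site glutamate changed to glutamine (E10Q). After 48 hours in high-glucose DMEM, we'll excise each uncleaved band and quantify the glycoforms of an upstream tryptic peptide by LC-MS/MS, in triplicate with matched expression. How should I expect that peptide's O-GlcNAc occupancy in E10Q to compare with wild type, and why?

The answer depends on what OGT does after binding a repeat it cannot cut. The repeat's threonine-rich half binds inside the enzyme's TPR superhelix, while its cleavage region lies in the same active site that glycosylates serines and threonines. Glutamine removes the carboxylate needed for cleavage but should preserve binding, and may strengthen it beside UDP-GlcNAc. Wild type can be cut and released, whereas E10Q can only leave by dissociating intact.

It is tempting to argue that longer residence tethers OGT near the upstream region and increases its modification. But the tether occupies the very site that would do the work. Upstream residues must wait for the cleavage segment to lift out, or for a second enzyme to arrive. With bait overexpressed and OGT at endogenous levels, that second enzyme is likely to be sitting on another E10Q repeat. The mutant should therefore act as a competitive inhibitor of its own glycosylation.

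Could the culture conditions erase this? High glucose supports UDP-GlcNAc supply, but extra donor cannot free a blocked acceptor site. Cells can raise OGT and lower OGA when O-GlcNAc falls, and 48 hours allows some compensation, although bait keeps accumulating too. I would expect that to narrow the gap without reversing it.

Excising the uncleaved band also introduces selection. Surviving wild-type molecules may be younger, or may have met OGT less often, which would lower their apparent occupancy. This is the strongest argument against my forecast. However, upstream glycosylation need not end in cleavage, which is comparatively slow, so wild-type precursor can gather sugars while remaining full length.

I expect lower occupancy in E10Q, with more unmodified peptide and fewer multiply glycosylated forms. I'm moderately confident of the direction and much less sure of the size. Order it, but blot the lysates for total O-GlcNAc alongside wild type, because tying up OGT risks changing the partners you pull down as well as the bait.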